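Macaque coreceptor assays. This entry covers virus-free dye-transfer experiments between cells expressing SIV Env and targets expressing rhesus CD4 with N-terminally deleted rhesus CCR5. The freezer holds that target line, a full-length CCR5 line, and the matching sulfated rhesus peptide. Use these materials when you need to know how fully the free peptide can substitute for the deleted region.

The essential rule is to keep peptide present throughout a warm but nonfusing preincubation. With human CCR5, engagement of the deleted receptor appears to be slow and to require bound peptide. Immediate incubation at 37°C can therefore miss much of the rescue, probably because Env inactivates first. Support comes from very few HIV Envs, so verify the benefit with macaque reagents.

1. Measure surface CCR5 on both lines with an antibody that binds outside the deletion. Match or report the levels, because even a twofold difference can alter assembly.
2. Determine the highest temperature that prevents fusion for each line, including the deletion line with peptide. Begin near 27°C for the deletion and 18°C for full length. The deleted receptor is likely to engage poorly at the colder setting.
3. Add peptide, initially 200 μM, at the moment you mix effectors and targets. Saving it for the final half hour forfeits the benefit, since the preceding time does not advance the slow step. Prepare peptide-free wells for background.
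4. Incubate each line for two hours at its own arrest temperature, so that complexes can accumulate.
5. Give control wells a saturating dose of a gp41 inhibitor active against your Env just before warming. They should end with essentially no dye transfer, showing that the arrest held.
6. Move the plates to 37°C for two hours to allow fusion, leaving the peptide in, and image them.
7. Compute F = fused cells/(fused cells + unfused targets contacting an effector). Percent rescue is 100 × [F(deletion plus peptide) − F(deletion alone)]/F(full length). The subtraction removes peptide-independent fusion.
8. Compare with direct-coculture and late-addition wells, and extend the preincubation until rescue levels off before calling it maximal. An Env that uses the peptide well, or does without it, should gain less.

Record the value as rescue capacity, because it does not describe efficiency at body temperature.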